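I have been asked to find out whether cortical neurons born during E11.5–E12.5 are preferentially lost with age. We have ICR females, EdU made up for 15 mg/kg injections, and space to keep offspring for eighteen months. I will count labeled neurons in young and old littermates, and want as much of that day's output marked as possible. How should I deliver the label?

Fading over eighteen months is the obvious fear, but I am counting neurons, which no longer divide and so won't dilute their labeled DNA.

What gives me pause is "as much as possible". That pushes me toward ever more frequent treatment of the mother, in a project that depends on long-lived offspring. A schedule can be excellent at marking cells and still leave no animals to examine, and success at another stage of pregnancy is no guarantee.

My instinct would be to inject every four hours so that no S phase slips through. In ICR dams that is workable during E10.5–E11.5, with about 40% pup loss. On my day it loses nearly all of them to stillbirth or abandonment, so the aging study would end in the first week of life. The cause is unknown. Since drug toxicity and handling stress haven't been separated, I can't assume that six smaller doses would help.

Survival has to decide the timetable, then. I'll give four injections of 15 mg/kg, at noon on E11.5, 18:00, midnight and 06:00, for 60 mg/kg in all. That gives viable pups and roughly fivefold the labeling of a single injection. I'll follow pilot litters through nursing to learn how many dams I need, and compare a few newborn brains with single-pulse controls before filling the aging cages.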